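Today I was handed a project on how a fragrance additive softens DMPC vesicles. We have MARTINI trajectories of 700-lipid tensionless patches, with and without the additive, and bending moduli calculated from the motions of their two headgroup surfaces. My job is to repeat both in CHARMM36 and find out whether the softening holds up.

What stands out is that these boxes were validated only in MARTINI. DPPC leaflets stop undulating together around qd = 0.82 nm⁻¹ in CHARMM36, against 1.1 in MARTINI, nearly doubling the lipids required. That may not transfer to my mixtures, so I will start with 1,800 lipids and long runs, then check each. I will fit the leaflets' height cross-spectrum as C(q) = [kT/(L²q⁴)](1/κ + q²/κθ)[1 − (q/qd)⁴], where L is box width, letting both moduli and qd vary. Unless four distinct wavevector magnitudes fall below 0.9qd, that box must grow.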